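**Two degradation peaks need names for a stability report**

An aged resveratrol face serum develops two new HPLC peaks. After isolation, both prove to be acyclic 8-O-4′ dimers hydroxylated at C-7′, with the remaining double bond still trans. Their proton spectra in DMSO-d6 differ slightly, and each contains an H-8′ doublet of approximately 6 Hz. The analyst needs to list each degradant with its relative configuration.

**Cause:** The standard move is to match each splitting against the neolignan ranges, but that can make both degradants seem threo. In this solvent, erythro stilbene dimers couple well above the expected 3–4 Hz and become indistinguishable from their partners, probably through conformational averaging. Neither running a ROESY nor making the 7′-ethers will solve this.

**Remedy:** Turn to the carbon-13 data, acquired the same way for both isolates. Trace C-7′ and C-8′ through their HSQC and HMBC correlations, then subtract one isolate's shifts from the other's. Both differences should have the same sign and be roughly 0.5–1 ppm. Provisionally list the isolate with the higher values as threo. Avoid reference shifts from other solvents, which can reverse the answer.

**Verification:** Exchange both samples into acetone-d6 and remeasure the H-8′ doublets. Expect the proposed threo degradant at around 7.0 Hz and erythro at around 5.8 Hz. Experience with this check is sparse, so report the names as tentative if it contradicts the carbons or only one degradant can be measured.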